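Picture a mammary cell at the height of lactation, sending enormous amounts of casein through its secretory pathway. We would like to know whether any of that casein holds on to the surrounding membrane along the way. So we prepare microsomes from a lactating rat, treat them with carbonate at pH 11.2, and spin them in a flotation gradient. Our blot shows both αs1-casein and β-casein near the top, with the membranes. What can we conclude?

We can say only that they remained with floating membranes, possibly because extraction was incomplete. An extraction has two jobs: opening the vesicle and dispersing what is inside. In these organelles, carbonate leaves some contents behind, even if you add saponin, DTT and molar KCl. Part of that small residue floats, which is enough to mislead you. Aggregation or trapping may explain it, though neither is proven.

The decisive change is therefore the buffer. We open the membranes with 0.1% saponin and dissociate the micelles in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20, all in one solution. Hold the Tween there, because 1% removes some bound casein.

Working at 4°C with protease inhibitors, you dilute 100 µg of protein five- to tenfold into this solution, ending at 250 µl. Wait half an hour, centrifuge for one hour at 110,000 g, and set the supernatant aside. Give the pellet a 15-minute wash in 10 mM HEPES pH 7.4 and pellet it again.

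Now resuspend it in 0.5 ml of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. Mix in 1.5 ml of 80% sucrose in the same buffer, making 60%, and layer on 2 ml of 40% and 0.5 ml of 10%. These membranes rise poorly in ordinary 5–40% gradients. After 15 hours at 35,000 g, take 1 ml fractions from the top. Your membranes are in the first three.

Blot everything, including supernatant and pellet, beside an unpermeabilised control. You want calnexin floating and soluble protein disulfide isomerase essentially all released. That check matters, because the case for this buffer is qualitative and comes from rat. You should find the gradient cleared of β-casein while some αs1-casein still floats. Whether it binds lipid or another protein remains open.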